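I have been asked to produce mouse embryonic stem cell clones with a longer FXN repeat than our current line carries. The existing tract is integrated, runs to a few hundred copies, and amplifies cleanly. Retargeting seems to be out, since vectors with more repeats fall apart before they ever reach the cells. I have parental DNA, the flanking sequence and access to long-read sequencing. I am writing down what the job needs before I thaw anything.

The decision that matters most is whether to cut or nick. A nick tempts me because it preserves the flanks and lengthens C9orf72. But I can't extrapolate between motifs, and for unknown reasons nicking hasn't visibly expanded FXN or TCF4. I'll use wild-type Cas9 to make one double-strand break next to the repeat. I needn't expect wholesale collapse: around nine clones in ten should stay the same, with about 3% adding somewhere between 100 and 250 copies.

First I'll design a guide that cuts unique sequence about 15 bp away, trying each side separately if I can. I'll assemble about 120 pmol of protein with 230 pmol of guide RNA and electroporate two million cells. I need neither a donor nor selection, but I do need untreated subclones for comparison.

The cells go onto feeders, then onto gelatin on day two, and I pick on day ten. To be 95% sure of one expansion at frequency p, I need ln(0.05)/ln(1−p) colonies. That means about 100 if p is 3%, or 300 if it is 1%. I'll take 200–300 and hope for six to ten hits.

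Next I'll amplify across the tract with parental DNA alongside. An empty lane could be a lost primer site, so I won't call it a gain. Larger products go to long-read sequencing for length, purity and mosaicism.

Finally, I'll sequence both flanks, since small cut-site indels are likely. I'll freeze cut siblings of unchanged length to control for those indels, and confirm that the guide site survives before attempting another round.

I shouldn't promise a yield yet. The FXN evidence is slim, the true rate could be anywhere from about 1% to 10%, and not every lab gets the same result. I'll check with my first plate and recalculate how many colonies I need.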